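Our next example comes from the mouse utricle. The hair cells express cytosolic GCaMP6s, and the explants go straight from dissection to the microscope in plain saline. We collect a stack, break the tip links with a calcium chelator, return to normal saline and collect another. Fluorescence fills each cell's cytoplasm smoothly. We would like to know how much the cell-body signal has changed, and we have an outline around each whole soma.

Notice that these cells make their own indicator. When you load hair cells with an AM ester such as Fluo-4 AM, organelles in the upper soma seem to collect dye that stays bright after transduction stops, and you must measure the lower half. Here, nobody added an ester, and the sensor is a protein spread evenly through the cytosol. That source of error is absent, so keep your whole-soma outlines. Take the mean intensity, subtract background, and divide each cell's value after treatment by its value before.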